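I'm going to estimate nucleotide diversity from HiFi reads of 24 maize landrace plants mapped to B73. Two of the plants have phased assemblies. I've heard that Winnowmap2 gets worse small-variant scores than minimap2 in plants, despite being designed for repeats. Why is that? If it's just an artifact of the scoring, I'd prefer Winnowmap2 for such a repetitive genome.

The cause hasn't been established. The two perform similarly in diploid humans, while Winnowmap2 has lower F1 across maize, potato and strawberry taken together. It might place reads confidently on the wrong copy of a repeat. Or the truth sets, which are built with minimap2, might flatter minimap2. That gives you no grounds to assume Winnowmap2 is really better, so start with minimap2.

A better understood problem matters more for your estimate. Even with minimap2, maize reads with no one-to-one reference counterpart map into confident regions and produce false SNVs, which can inflate diversity.

Build dipcall truth for your two assembled plants, and simulate HiFi reads from them at about 10-fold and 30-fold. Make a subset of reads with more than half their bases originating in one-to-one regions. Map the full set and the subset genome-wide with both aligners, call variants, and score one chromosome. If the aligner gap persists in the subset, inspect settings and truth-set bias. If the subset restores precision, you have mismapping, so try a stricter mask and rescore to see whether it helps before computing diversity.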